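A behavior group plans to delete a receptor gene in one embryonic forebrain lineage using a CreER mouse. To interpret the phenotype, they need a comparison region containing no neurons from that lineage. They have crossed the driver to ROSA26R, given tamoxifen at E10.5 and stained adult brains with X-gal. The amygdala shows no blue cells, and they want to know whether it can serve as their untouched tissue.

Consider what makes a neuron blue. Its progenitor must recombine the reporter, and the neuron must still express detectable lacZ. For N descendants, with recombined fraction r, of which a fraction e stain:

Expected blue neurons = N × r × e.

A blank implies that N is near zero only when r and e are both substantial.

Examine r first, because well-suited drivers make ROSA26R visible in most adult forebrain neurons. Confirm Cre activity before amygdala neurons are born, remove any neomycin cassette from the driver, and try tamoxifen on neighboring days.

Next comes e, on which laboratories differ. ROSA26R seems to overlook some Fgf8-CreER and Fgf17-CreER descendants, for unknown reasons. That evidence is qualitative, so it supplies no correction factor and may not apply here. To find out, breed the driver separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, a neuronal reporter that leaves progenitors unmarked. Hold treatment, age and section level constant. Amygdala label with either reporter disqualifies the region. If both stay blank, it remains a candidate, with no contribution detected under those conditions.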